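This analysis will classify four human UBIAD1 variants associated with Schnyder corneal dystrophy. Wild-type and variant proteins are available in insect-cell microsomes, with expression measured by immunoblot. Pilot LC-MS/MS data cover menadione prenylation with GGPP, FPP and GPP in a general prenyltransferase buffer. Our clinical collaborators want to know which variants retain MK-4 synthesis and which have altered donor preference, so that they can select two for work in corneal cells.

A classification taken straight from the pilot could label a weak variant inactive or mistake a buffer effect for a preference for short donors. General prenyltransferase buffers usually contain magnesium. With microsomal human UBIAD1, adding it depresses MK-4 synthesis from GGPP but enhances the FPP and GPP reactions up to 30 mM.

**Magnesium will be settled before any variant is classified.** Each protein and donor will be assayed at 0, 0.1, 1, 10 and 30 mM added MgCl₂. Fractional loss with GGPP will be calculated as 1 − (rate with added Mg²⁺ / rate without), with particular attention to 0.1 and 1 mM. The primary MK-4 comparison will use no supplement unless titration shows a benefit.

Reactions will contain 5 µg microsomal protein, 100 nM deuterated menadione and 100 nM donor in 1 mL of 100 mM Tris-HCl, pH 8.5, with 1 mM DTT. Three hours at 37 °C will be followed by ethanol quenching, addition of internal standard, hexane extraction and LC-MS/MS.

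Runs will be accepted only if mock-infected and DTT-free controls yield little product. Opposing magnesium responses for GGPP and FPP will count against nonspecific damage. Activity without supplementation will not be called metal-independent without chelation and add-back.

Expression-adjusted rates will be compared with wild type both in a common buffer and at each donor's optimum. Every statement about preference will specify magnesium.

Kinetics for shortlisted variants will span the approximate wild-type apparent Km values of 30 nM for menadione and 175 nM for GGPP. The GGPP range will extend well above that uncertain, extrapolated estimate.

Evidence across laboratories is mixed, and these expectations apply to crude microsomes near 100 nM donor. We will therefore verify the pH optimum and magnesium response for each preparation, and again at much higher donor concentrations, before recommending two variants.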